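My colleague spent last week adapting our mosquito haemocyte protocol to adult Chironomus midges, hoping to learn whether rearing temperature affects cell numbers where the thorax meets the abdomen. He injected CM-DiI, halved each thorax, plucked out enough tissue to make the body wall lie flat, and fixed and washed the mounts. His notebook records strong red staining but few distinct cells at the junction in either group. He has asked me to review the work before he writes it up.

I would hold off on concluding that the junction has few cells. In mosquitoes, flight muscle that has been cut or plucked becomes labelled with CM-DiI, and nearby haemocytes disappear into its fluorescence. His preparation inflicts the same damage, and he cannot assume that fixative and washes protect against it. A real temperature effect could be hidden.

He should repeat the counts on undissected midges. After labelling through a small puncture distant from the junction, he should immobilise each with cold, lay it belly down and ease the wings aside without pressing on the thorax. He can then count at once through the dorsal cuticle, between the same landmarks in every animal.

The evidence comes from mosquitoes, so he needs to confirm that the dye marks midge haemocytes and that they are equally visible in both rearing groups. He should also dissect several already counted midges and score them again. A drop in each animal's count, together with freshly glowing fibres, would point to the same masking and show roughly how much it costs him.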